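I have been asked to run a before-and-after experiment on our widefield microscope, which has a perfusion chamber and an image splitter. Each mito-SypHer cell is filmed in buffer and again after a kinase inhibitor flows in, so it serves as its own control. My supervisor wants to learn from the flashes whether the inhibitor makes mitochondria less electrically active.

Flashes arise when a brief depolarization makes the matrix more alkaline. My inhibitor could block that response while depolarizations carry on, and pairing cells would not expose this. I will therefore capture TMRM and SypHer simultaneously, at least every second, pick out reversible drops in TMRM alone, and then look for a SypHer rise at each onset. For both periods, I will report drops per minute and the fraction that flash. Reports elsewhere are mixed, so I will check that roughly nine in ten drops flash before treatment.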